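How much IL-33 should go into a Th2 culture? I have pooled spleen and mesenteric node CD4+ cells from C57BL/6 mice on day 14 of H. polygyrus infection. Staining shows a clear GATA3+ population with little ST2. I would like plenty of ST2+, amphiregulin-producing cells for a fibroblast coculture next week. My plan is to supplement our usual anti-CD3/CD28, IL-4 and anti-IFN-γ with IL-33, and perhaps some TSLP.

Use 25 ng/mL, but the change that matters most is removing anti-CD3/CD28. The infection has already primed your Th2 cells. Stimulating their antigen receptor again expands GATA3+ cells that carry almost no ST2, and IL-33 rescues this only slightly. You would get both a smaller percentage and fewer ST2+ cells than without the antibodies.

1. Suspend total CD4+ cells at 0.5 million/mL in RPMI 1640 with 10% FBS, 2 mM glutamine and 100 U/mL penicillin/streptomycin. Don't preselect for ST2, because negative cells acquire it.
2. Put 1.2 mL in each well of an uncoated 12-well plate.
3. Add 100 U/mL human IL-2 with the mouse IL-33, and culture for five days. You don't need IL-4 or anti-IFN-γ.

Expect roughly half of the IL-4-expressing cells to become ST2+. TSLP boosts yield only if you also add IL-25, each at 25 ng/mL, though the resulting cells are less well characterized.

Compare absolute GATA3+ST2+FOXP3− counts against IL-2-only and anti-CD3/CD28 wells, and confirm amphiregulin in the supernatant before starting your coculture.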